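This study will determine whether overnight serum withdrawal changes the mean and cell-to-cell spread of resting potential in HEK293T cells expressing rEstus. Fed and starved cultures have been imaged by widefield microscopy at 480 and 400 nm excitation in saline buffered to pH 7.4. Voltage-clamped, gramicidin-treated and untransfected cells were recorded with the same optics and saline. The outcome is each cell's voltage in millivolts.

Both intensities will be taken exclusively from a narrow peripheral band drawn at 480 nm. Segments with poor localization, or adjoining internal spots at 400 nm, will be excluded.

Whole-cell averages are unsuitable because intracellular sensor can add voltage-independent F400 while remaining dark at 480 nm. The resulting false depolarization varies among cells and would distort both mean and spread. Untransfected cells lack this signal and cannot supply a correction.

After omitting the first second of exposure, we will compute R as background-corrected mean F480 over background-corrected mean F400. Identically selected bands from clamped cells will be fitted to R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)], and the fit will be inverted for voltage. Estimates near a plateau will be marked unreliable.

Because evidence for the selection rule is qualitative, we will vary band width and tighten it if added interior reduces R. Cells given 1 µM gramicidin should read close to 0 mV, and markedly positive outliers will prompt review of their 400 nm images.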